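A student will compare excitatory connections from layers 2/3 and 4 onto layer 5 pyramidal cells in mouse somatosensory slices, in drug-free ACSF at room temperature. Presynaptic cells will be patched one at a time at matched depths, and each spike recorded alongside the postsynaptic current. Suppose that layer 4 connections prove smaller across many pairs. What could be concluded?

Laminar comparisons can go wrong when the stimulus also activates cells that suppress the source. In one-photon glutamate uncaging, parvalbumin (PV) interneurons fire first and probably stop some excitatory cells from spiking. Layers are then underestimated unequally, which is why PV cells are briefly silenced with halorhodopsin for such maps.

That bias requires interneurons to be stimulated together with the source, in time to prevent its spike. Here current enters just one cell, and every presynaptic spike is observed, so none can go missing unnoticed.

The student can take the result at face value, with no PV silencing. Average the spike-aligned EPSCs for each connected pair, compare the layers, and conclude that individual layer 4 connections are weaker in these slices.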